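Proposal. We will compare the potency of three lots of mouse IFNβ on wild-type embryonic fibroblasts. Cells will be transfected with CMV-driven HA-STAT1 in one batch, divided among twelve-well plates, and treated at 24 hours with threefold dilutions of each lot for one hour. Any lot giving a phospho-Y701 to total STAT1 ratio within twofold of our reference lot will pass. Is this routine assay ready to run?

Review. Uneven transfection is the obvious objection, but dividing a single batch among the wells takes care of it.

My concern is that the assay raises the abundance of the very molecule whose activation it reports. A pathway component pushed above its normal level may acquire its activating mark with no stimulus at all, and real responses then sit on a raised floor. If HA-STAT1 behaves this way, every dilution of every lot will give a band, the differences between lots will shrink, and a badly degraded lot could pass your twofold rule.

So it needs a pilot first. Transiently overexpressed STAT1 can be phosphorylated on Y701 in these fibroblasts without type I interferon signaling, and IFNβ may add little. The evidence is limited, and some human lines show no such background. Nobody has established why.

Test wild-type and IFNAR1-knockout cells, untreated and treated, with no DNA, empty vector and several amounts of HA-STAT1. Background that appears with empty vector and disappears in the knockout suggests secreted interferon. Background that climbs with STAT1 dose and survives in the knockout suggests overexpression. Since a potency test needs no tag, I would move the assay to endogenous STAT1 if the untransfected wells respond cleanly, keep a no-interferon well on each plate, and pass lots on their dose-response curves for fold induction.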